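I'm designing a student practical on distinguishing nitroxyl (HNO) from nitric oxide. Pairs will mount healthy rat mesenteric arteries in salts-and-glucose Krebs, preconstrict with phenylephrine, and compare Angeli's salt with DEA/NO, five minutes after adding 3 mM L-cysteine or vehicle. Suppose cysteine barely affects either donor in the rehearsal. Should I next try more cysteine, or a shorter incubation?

Both options assume that there is too little scavenger, yet it is already in large excess. When an excess fails against a known source of its target, examine the medium, which may be changing the target into something the scavenger can't catch.

Here the medium leaves trace metals unbound. The likely, though unproven, explanation is that copper oxidises HNO to nitric oxide. Your students would see two donors behaving alike and conclude that they release the same thing.

Change the buffer first. In chelator-free Krebs, cysteine can miss Angeli's salt in these arteries even at 3 mM and five minutes, whereas EDTA brings the inhibition back. Put about 26 µM in all the buffer, and rehearse again to check that it suffices. Have students record whole curves and accept either a rightward shift or a reduced maximum, since relaxation can still exceed 90% when scavenging works.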